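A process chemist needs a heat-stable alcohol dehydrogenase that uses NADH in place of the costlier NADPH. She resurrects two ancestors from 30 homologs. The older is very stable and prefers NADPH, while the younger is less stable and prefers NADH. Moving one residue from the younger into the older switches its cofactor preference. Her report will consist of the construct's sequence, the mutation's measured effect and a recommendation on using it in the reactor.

**Question 1. When would having only 30 homologs undermine a conclusion drawn from such a swap?**

It would matter if she claimed that the substitution caused the ancient switch. Thin sampling can make independent, later gains of a residue look like a single early event. A working mutant cannot expose that error, so a historical claim would need its placement checked against many more sequences.

**Question 2. Does her report require that check?**

No. It describes what a defined mutation does in a protein she has made, and says nothing about when the residue evolved. Moving the substitution to another branch would alter none of her measurements. She can take the result at face value.

**Question 3. How should she proceed?**

She should measure kcat and Km with each cofactor for parent and mutant, using independent preparations, and then check stability and conversion under reactor conditions. If performance meets her needs, she should recommend the construct and state that the substitution is sufficient to switch cofactor preference in this enzyme.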